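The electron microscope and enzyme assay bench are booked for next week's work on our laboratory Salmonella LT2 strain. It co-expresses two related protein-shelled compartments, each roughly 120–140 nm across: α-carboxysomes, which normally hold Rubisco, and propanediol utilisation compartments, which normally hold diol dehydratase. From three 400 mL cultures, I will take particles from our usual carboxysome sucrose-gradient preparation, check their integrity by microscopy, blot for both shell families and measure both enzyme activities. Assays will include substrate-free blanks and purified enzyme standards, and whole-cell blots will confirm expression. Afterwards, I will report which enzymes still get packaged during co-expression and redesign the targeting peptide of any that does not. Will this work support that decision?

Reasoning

The assays will record enzyme activity in whatever material reaches the collected gradient band. To turn low activity into a faulty targeting peptide, I need the enzyme to be expressed, the assay to work, and the particles holding that enzyme to reach the band. Could poor expression or a failed assay mislead me? Probably not, since whole-cell blots, blanks and purified standards cover those. Could free enzyme pass for packaged enzyme? A complex around ten nanometres across sediments far more slowly than a compartment, so little should follow it down.

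But would both compartments survive a preparation developed for carboxysomes? Their similar diameters make that tempting to assume. Yet sedimentation also depends on mass and density, and survival depends on how each shell tolerates the lysis, buffer and pelleting. Carboxysomes are robust and densely packed, while propanediol compartments are more irregular and normally isolated under different conditions. They could break or settle elsewhere, taking correctly packaged diol dehydratase into a discarded fraction.

Wouldn't the shell blots reveal that loss? Only if each shell family stays in its own compartment. These proteins are related and may mix during co-expression, so carboxysomes could carry some propanediol shell subunits. The band would then show both shell families, good Rubisco activity and little dehydratase. Microscopy would show intact particles of the expected size, because it sees only the survivors. Every check could pass while a working peptide took the blame.

As it stands, I do not think the work supports the redesign decision. I cannot say that selective loss will happen, but I am fairly sure these checks could miss it. Use next week's booking with two additions. Take cells expressing only propanediol compartments through the identical preparation, and follow both enzymes and shell families through every pellet, supernatant and gradient fraction. Redesign a peptide only if its normal compartment is recoverable by this method and the enzyme stays soluble during co-expression while the shells still sediment.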